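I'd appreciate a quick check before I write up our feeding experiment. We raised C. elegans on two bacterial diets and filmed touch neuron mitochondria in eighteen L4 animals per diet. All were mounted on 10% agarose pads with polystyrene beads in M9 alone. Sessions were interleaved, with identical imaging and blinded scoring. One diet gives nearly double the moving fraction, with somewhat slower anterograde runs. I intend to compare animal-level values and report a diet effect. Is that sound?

Transport measurements can depend on how a worm is kept still: levamisole can roughly double the moving fraction while reducing anterograde speed. That would matter if one diet group had received it and the other had not. Both of yours were held by beads in drug-free buffer, so proceed as planned. Calculate moving over total mitochondria and mean anterograde speed for each worm, compare diets with Welch's t-test for each measure, and give confidence intervals. Differences that hold up can be reported as diet effects under bead immobilization.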